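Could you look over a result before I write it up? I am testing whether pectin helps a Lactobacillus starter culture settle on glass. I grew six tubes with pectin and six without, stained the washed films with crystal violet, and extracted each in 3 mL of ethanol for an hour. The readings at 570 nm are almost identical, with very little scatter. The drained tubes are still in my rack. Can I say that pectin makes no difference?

So far, you can say only that ethanol-extractable dye did not detectably differ. If pectin produces a film that grips the stain harder, extra dye could remain in those tubes while the extracts match beautifully. I don't know whether pectin does this, but your rack holds the answer.

Look at all twelve tubes against a white card. Whatever you see, give each 3 mL of 10% (v/v) acetic acid, making sure it reaches the entire film. After an hour, read at 570 nm against the acid. Should any purple remain, repeat across the set until readings are near the blank.

Run sterile tubes with and without pectin as blanks, and make a dye standard curve in each solvent. Convert each reading to mass by multiplying blank-corrected absorbance by dilution factor and volume, then dividing by the matching slope. Report each fraction and the total.

Write that staining is unchanged only if the confidence interval for the difference in totals rules out an effect you would care about. An increase could be matrix, so count cells before claiming more bacteria.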